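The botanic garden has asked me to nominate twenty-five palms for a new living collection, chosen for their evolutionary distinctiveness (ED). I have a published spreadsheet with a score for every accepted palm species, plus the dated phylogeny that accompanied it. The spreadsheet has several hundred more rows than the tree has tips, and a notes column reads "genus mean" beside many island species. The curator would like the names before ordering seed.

A quick top twenty-five could award places to palms that merely have distinctive relatives. Genus means are imputed scores and can average roughly 40% too high, even where scores from the incomplete tree hold up. They can also hide an old lineage in a young-looking genus, so I must examine low scorers too.

I'll label each score by origin, then estimate the missing palms' positions. That means fixing the topology of the best-sampled dated phylogeny, constraining each absent species to its genus and sampling complete trees with PASTIS and MrBayes. On each tree I'll run picante::evol.distinct with type = "fair.proportion", then rank by median ED and record how often each palm qualifies.

Results vary between labs, and patterns from vertebrates may not carry over to palms. I'll check by calculating median log(old/new) separately for imputed and tree-derived scores, with positive values indicating inflation.

If I can't recalculate, I'll rank the tree-derived scores alone and admit or exclude the others only on independent evidence, such as divergence dates. The remainder will be listed as unresolved.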